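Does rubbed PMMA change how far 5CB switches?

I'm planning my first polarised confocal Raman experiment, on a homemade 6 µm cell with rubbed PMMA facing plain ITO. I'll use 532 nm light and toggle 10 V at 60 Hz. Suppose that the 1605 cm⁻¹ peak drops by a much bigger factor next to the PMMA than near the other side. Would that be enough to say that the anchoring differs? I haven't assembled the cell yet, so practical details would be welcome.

No. You should expect that pattern in this cell, and it is mostly optical. Turning on the field changes how much Raman light you collect, by an amount that depends on depth. Divide each spectrum by 5CB's own 625 cm⁻¹ peak and the gap largely goes away. Here is how to set it up.

1. Make the viewing window a 0.15 mm coverslip, and use a 25 µm pinhole. A millimetre slide throws away most of your signal and smears the depth profile severalfold. At 100 µm, the pinhole won't let you tell the coating from the liquid crystal.

2. Give yourself a depth landmark. Put 0.326 mM [Fe(bipy)₃](BArF)₂ in the ethyl acetate solution from which you spin the PMMA, aiming for a film of about 0.5 µm. Zero is where its 1486 cm⁻¹ peak is strongest.

3. Line up the polarisation with the rubbing and scan through the cell several times, with the voltage off and on. Capture both 1605 cm⁻¹ (S) and 625 cm⁻¹ (N) every time.

4. Work out S/N for every spectrum, then R = (S_off/N_off)/(S_on/N_on) for every depth. This step matters most, because it cancels the losses that the two peaks share.

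5. Sum the 625 cm⁻¹ signal over depth and compare its fractional change with the marker's. The peak ignores in-plane rotation of the polarisation, but don't take for granted that it ignores out-of-plane tilt. If it changes much more than the marker, validate a different reference.

6. Pick positions that are inside the 5CB and resolved from each other. Equal R values don't prove equal anchoring, as both foci may be seeing largely the same material.

You should still find S_off/N_off lower towards the plain ITO, which fits with less initial order there. For switching, go by R, and claim a difference only if it is bigger than the scatter between your scans.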